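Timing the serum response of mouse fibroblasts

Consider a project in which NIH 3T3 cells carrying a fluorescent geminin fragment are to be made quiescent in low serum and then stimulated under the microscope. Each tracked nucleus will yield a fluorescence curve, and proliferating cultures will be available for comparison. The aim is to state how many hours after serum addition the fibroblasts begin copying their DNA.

The customary approach takes the upturn of each curve as S-phase entry, but that upturn marks APC/C-Cdh1 inactivation, which can precede detectable synthesis. The two roughly coincide in cycling cells. In human MCF10A cells in their first cycle after mitogen starvation, however, median EdU becomes detectable about an hour later. That figure rests on limited evidence, and whether fibroblasts lag at all is not established, so test them directly.

Film stimulated and proliferating cultures together, defining onset identically. As cells are entering S phase, finish with 15 minutes of 10 μM EdU, then fix, stain and match nuclei to their curves. Group cells by time since onset, with more than 50 per group, and plot median EdU for each culture. Judge by a common criterion when each plot clears background, and compare replicates.

If both clear it at onset, use onset as S-phase entry. If there is a delay, try adding the measured value to that culture's onset times, as a population estimate of when synthesis becomes detectable. With a delay, or without the test, report the upturn itself as APC/C-Cdh1 inactivation.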